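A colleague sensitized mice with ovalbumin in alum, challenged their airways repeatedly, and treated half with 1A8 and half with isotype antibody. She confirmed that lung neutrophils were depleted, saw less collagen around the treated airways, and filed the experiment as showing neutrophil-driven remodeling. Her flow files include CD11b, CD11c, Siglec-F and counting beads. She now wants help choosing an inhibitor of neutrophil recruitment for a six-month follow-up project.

Choosing an inhibitor is premature, because eosinophils in allergic lungs can express Ly6G and disappear with 1A8 too. The project could be aimed at the wrong cell. She should first extract absolute counts of CD11b-positive, Siglec-F-positive, CD11c-low eosinophils from her files, leaving Ly6G out of the gate. If those held steady, her rationale stands. If they dropped, she needs an isotype-controlled anti-CCR3 experiment that removes eosinophils at least as well while sparing neutrophils. Unchanged collagen would then support her project, whereas reduced collagen would mean eosinophil loss might explain her original finding.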